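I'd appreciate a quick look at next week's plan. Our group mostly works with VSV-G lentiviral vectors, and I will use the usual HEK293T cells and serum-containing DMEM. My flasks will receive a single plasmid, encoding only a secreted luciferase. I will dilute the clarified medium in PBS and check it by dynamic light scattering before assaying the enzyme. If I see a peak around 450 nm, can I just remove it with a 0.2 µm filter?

Your cells will receive only a luciferase plasmid, with no packaging or envelope genes, so they will make no lentiviral vector. A peak at that size needs care in serum-grown VSV-G vector preparations, where particles cluster when serum protein is scarce and filtration discards product. Here, the product is a soluble enzyme far smaller than the pores, and there are no vector clusters to rescue by adding serum. Treat the large material as ordinary culture particulates, pass the medium through a low-protein-binding 0.2 µm filter, and assay the filtrate.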